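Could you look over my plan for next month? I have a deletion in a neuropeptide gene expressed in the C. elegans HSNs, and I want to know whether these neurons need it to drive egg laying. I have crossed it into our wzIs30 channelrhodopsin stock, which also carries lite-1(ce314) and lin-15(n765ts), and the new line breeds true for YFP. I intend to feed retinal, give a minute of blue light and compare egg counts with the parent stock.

Each egg count reflects both how well the HSNs developed and how well they signal. Two copies of wzIs30 disrupt their development in some worms. Your deletion might increase that susceptibility, so the parent stock may not cancel the damage, and you could mistake it for a signaling defect. Assay heterozygotes, which normally have intact HSNs and respond readily.

1. Genotype four parental strains: deletion and wild type, each with homozygous wzIs30 and without it. Keep lite-1 and lin-15 homozygous throughout.
2. Within each background, mate transgenic males to nontransgenic hermaphrodites.
3. Pick YFP-positive late L4 hermaphrodites, which must be cross progeny.
4. Give them all-trans retinal for 24 hours, keeping no-retinal controls. Illuminate about 20 per group for 60 seconds, and record eggs, latency and nonresponders.
5. Examine HSN cell bodies, processes and vulval synapses by YFP in every genotype.

Cross afresh each time, since selfing restores homozygotes. The evidence for damage is only qualitative, so your own imaging matters. If mutant HSNs still look abnormal, you cannot blame signaling alone.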